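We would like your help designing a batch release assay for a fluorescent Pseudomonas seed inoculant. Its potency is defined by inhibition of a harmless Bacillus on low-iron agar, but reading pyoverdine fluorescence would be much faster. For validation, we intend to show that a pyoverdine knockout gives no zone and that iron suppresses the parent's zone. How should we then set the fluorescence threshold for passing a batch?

A threshold is useful only if fluorescence predicts potency, which your validation would not show. The knockout and the iron supplement switch off the same pathway, so neither separates pyoverdine from other things that depend on it. P. putida W15Oct28 can make normal amounts of pyoverdine without detectable antimicrobial activity. If your strain does likewise, inactive batches could pass, so check it as follows.

First, prepare pyoverdine from a filtered, iron-poor casamino acid culture supernatant. Activate a C18 cartridge with methanol, rinse with water, load the supernatant and wash with water. Elute with 70% acetonitrile, evaporate the solvent and confirm purity by HPLC.

Second, and most important, put that preparation on your potency plates at the level the strain produces. Test it alone and adjacent to the knockout, alongside iron-loaded pyoverdine and a solvent blank. Accept iron sequestration if it gives the whole zone unaided and loses that effect when loaded. Activity confined to the knockout's neighbourhood calls for work on growth rescue, signalling or synergy.

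Third, try to break the link between fluorescence and potency. Measure both in regulatory mutants and in cultures from M9-glucose and casamino acids, assaying the extracts on the same agar. A bright but inactive sample shows that pyoverdine is not enough, even if it plays a part.

Fourth, if the pure material cannot match the zone, look for a better marker. Extract parent and knockout supernatants side by side with 0.4 volumes of ethyl acetate. Run reversed-phase HPLC, finishing with a hold at 100% acetonitrile to recover very hydrophobic compounds. Test all fractions and the aqueous layer. A litre may yield less than a milligram.

Fifth, knock out other candidates, such as lipopeptide synthesis. Partial loss of the zone suggests more than one contributor.

For now, claim no more than dependence on the gene and low iron, and keep releasing batches on the Bacillus assay.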